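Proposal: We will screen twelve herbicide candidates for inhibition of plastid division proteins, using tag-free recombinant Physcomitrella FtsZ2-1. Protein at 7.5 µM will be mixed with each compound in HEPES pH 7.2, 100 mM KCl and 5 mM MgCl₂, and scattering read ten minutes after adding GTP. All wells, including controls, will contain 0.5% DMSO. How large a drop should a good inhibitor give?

Review: Solvent effects are the usual objection to such a screen, but DMSO is matched across the wells. My concern is that the buffer comes from the protein family's customary recipe, with nothing to show that this member stays dissolved in it. Relatives can share a function and differ widely in solubility. When one clumps, an assay that responds to particle size reports the clumps as readily as the intended structures.

Here, aggregated FtsZ2-1 will scatter in treated and control wells alike. I would expect even a good inhibitor to give a small or erratic drop, so you could discard your best candidate as inactive.

Recombinant Physcomitrella FtsZ2-1 and FtsZ1-2 both aggregate at neutral pH and in higher salt, for unknown reasons. Buffers modelled on Arabidopsis FtsZ or the stroma are therefore poor starting points. Please prepare the protein in alkaline buffer from lysis onward, beginning with 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Run the screen at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, checking that the compounds survive that pH. Titrate with KOH, because sodium inhibits activity. Start assembly with 5 mM GTP and read at 350 nm. Before testing any compound, confirm by negative staining that filaments appear only when GTP is present.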